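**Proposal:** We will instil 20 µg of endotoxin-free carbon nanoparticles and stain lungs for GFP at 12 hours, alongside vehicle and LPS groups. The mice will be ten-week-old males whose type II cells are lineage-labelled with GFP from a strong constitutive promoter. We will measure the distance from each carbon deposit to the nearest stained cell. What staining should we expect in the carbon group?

**Review:** Most readers will ask about endotoxin contamination, which the specified particles exclude. My own attention went to the pairing of a mild exposure with a GFP readout. When a signal grows with the stimulus, a feeble stimulus may leave it indistinguishable from background. That is probably why NF-κB reporter lungs can stain blank after carbon, although they are inflamed and LPS stains well. In those animals, responders have to be identified by qPCR of isolated populations.

For that failure to occur, however, the exposure must be responsible for switching GFP on. In these mice the cells are already making it abundantly before any particle arrives, and carbon has no activation threshold to cross.

Expect clearly stained type II cells in all three groups. Use the ordinary staining protocol and measure the distances as proposed.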